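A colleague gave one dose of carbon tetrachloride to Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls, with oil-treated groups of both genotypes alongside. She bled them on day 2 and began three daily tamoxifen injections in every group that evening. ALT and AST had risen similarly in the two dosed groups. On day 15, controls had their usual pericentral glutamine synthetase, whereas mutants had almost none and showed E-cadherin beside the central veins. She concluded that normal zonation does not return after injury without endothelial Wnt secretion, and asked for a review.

Her conclusion is sound, and she can proceed with the ordinary comparison between genotypes.

Experiments like this become misleading when endothelial Wls is lost before dosing. Such mice can escape detectable carbon tetrachloride injury even with some Cyp2e1-positive hepatocytes left, so their later appearance says nothing about repair. Her tamoxifen injections began on day 2. By then the chemical had already been activated and the damage done, and the similar enzyme rises support a shared starting point.

To finish, she should measure the glutamine synthetase, Cyp2e1 and E-cadherin domains on coded sections, average within each mouse, and compare the groups. Each genotype belongs beside its own oil-treated baseline, because deletion disturbs zonation even without injury. For the same reason, she should avoid claiming that the requirement is unique to repair. Day 15 is a suitable endpoint, since the temporary spread of E-cadherin during normal healing should have resolved well before then.

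Her wording should remain "endothelial", as this driver cannot distinguish sinusoidal from central vein sources. No redesign is needed.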